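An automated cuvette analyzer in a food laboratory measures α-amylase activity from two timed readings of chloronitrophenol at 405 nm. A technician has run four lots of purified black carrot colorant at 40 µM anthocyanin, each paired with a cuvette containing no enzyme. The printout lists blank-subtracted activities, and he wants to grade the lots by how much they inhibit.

Absorbance gain equals product formed times optical response. Black carrot preparations can inflate that gain, concealing slower catalysis. Enzyme-free cuvettes form no product and cannot calibrate the response.

Heat provides an independent rate. For volume V and molar reaction heat H, baseline-corrected power is P = HVv, and exhausting substrate S0 yields Qtot = HVS0. Therefore, v = S0 × P/Qtot.

Before grading apparently inactive lots, inject enzyme once into a calorimeter holding 1 mM substrate, with or without 40 µM colorant. Record to completion and compare rates at equal conversion. Reports conflict, so verify masking in your own lots.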